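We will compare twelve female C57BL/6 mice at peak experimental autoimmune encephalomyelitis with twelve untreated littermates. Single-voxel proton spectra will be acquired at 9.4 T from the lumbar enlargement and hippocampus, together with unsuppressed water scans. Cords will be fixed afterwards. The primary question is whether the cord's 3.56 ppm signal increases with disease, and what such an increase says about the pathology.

The central decision is to model glycine alongside myo-inositol from the outset. Glycine appears to dominate this peak in lumbar grey matter, so the brain convention of assigning it to myo-inositol could produce an unsupported claim of gliosis. Integration cannot separate them, because their spacing of about 15 Hz is smaller than typical cord linewidths.

1. We will position every cord voxel consistently in grey matter, since tissue composition affects glycine content. Echo time will be 14 ms, and spectra with water linewidths above 28 Hz will be excluded.
2. The primary fit will use a sequence-matched basis with both metabolites. It will extend to 4.2 ppm to capture myo-inositol at 4.06 ppm.
3. A diagnostic fit will omit glycine. We expect clearly larger residuals at 3.45–3.65 ppm in cord, with little difference in hippocampus.
4. Estimates will be accepted at Cramér-Rao bounds of 15% or less, with passing counts reported by group. If myo-inositol fails in most animals, its change will be reported as undetermined, leaving a rise possible.
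5. We will check the assignment using phantoms and a few additional scans at 30 ms. Scalar coupling should suppress myo-inositol there, while glycine should weaken but stay detectable.
6. Creatine ratios will be compared only after confirming that creatine is stable relative to water.

An increase will be attributed to myo-inositol only if its other resonances also rise. Raised glycine will be described as altered amino acid metabolism accompanying neuroinflammation. Any statement about gliosis will rest on astrocyte and microglial staining of the fixed cords.

Evidence for glycine dominance is limited, which makes steps 3 and 5 necessary. Without adjuvant-only controls, we also cannot separate effects of the disease from those of the adjuvant.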